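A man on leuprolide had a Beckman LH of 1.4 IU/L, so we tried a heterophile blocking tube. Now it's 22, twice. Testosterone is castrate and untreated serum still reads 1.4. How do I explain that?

The 22 is most likely an artifact of the blocking tube. On the Beckman Access/DxI LH assay, these tubes leave most sera nearly unchanged but falsely raise some, occasionally more than tenfold. The blocker's mouse antibodies may interact with the goat anti-mouse complexes on the assay's particles, though that is unproven. Repeating the test just reproduces the effect. An LH of 1.4 with castrate testosterone is compatible with leuprolide suppression.

To confirm, send untreated serum for LH on another manufacturer's platform, such as Roche Cobas, ideally with a treated aliquot. Low results on both would settle it. If the untreated serum reads near 22 there, investigate negative interference on the Beckman with serial dilutions and check his injection dates.

Don't report the 22 or change treatment because of it. Report the untreated result, note that the blocking study was uninterpretable, and tell the tube manufacturer. Next time you doubt a Beckman LH, go to a second platform first.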